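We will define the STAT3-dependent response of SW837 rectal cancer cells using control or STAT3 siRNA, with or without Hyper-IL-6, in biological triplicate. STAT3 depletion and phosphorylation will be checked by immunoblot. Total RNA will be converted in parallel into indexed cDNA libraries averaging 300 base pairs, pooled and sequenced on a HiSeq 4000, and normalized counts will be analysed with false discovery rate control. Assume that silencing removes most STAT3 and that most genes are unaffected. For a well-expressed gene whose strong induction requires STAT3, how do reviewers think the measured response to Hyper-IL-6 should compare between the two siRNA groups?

Standard count normalization was developed for bulk samples in which most transcripts stay constant, and it assumes that reads are assigned to the correct sample. A single cell line with most genes unaffected meets the first condition well.

The second deserves a check because the HiSeq 4000's patterned flow cell permits index hopping, typically at roughly 0.1 to 2% of reads. For a gene induced 20-fold in three of twelve libraries, 1% hopping spread evenly would add only about 5% of baseline to each uninduced library. Mimicking preserved induction would require vastly more. Hopping matters chiefly for nearly absent transcripts, and unique dual indexes largely remove it.

Residual STAT3 could also sustain some transcription under strong stimulation. Preserving the full response would require the small remaining pool to saturate the gene, which is less likely than a partial response, and the phosphorylation blot will show how much signalling remains.

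The gene should therefore show strong induction with control siRNA and markedly weaker induction with STAT3 siRNA, though not necessarily none. That difference is a fair reading of STAT3 dependence and is best tested as the siRNA-by-stimulation interaction, with each response measured against its own unstimulated baseline.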